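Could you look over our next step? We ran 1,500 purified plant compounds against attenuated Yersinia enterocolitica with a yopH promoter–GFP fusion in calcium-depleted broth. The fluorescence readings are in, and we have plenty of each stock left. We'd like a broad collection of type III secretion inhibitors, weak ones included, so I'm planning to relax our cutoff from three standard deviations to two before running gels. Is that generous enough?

Relaxing it will probably add mostly noise. GFP falls through feedback that seems to require about 70% secretion inhibition, so compounds achieving 30–50% may leave no signal to recover.

Go back to all 1,500 stocks and measure secreted YopM–β-lactamase in supernatants with nitrocefin. Account for cell density, scale between vehicle and secretion-null controls, and pursue reproducible reductions from about 30%, noise permitting, even where GFP was normal. Exclude toxicity and β-lactamase inhibition, then run your gels. Evidence for the threshold is thin, so check it by titrating a partial inhibitor against both GFP and gels.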